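Counting damaged compartments inside macrophages is a job for galectin-8, a protein that collects at membrane wounds. Chelating calcium with BAPTA-AM prevents its arrival, probably by suppressing local calcium signals. The count collapses although the wounds remain.

Fluorescein on an ion pump is supposed to track the pump's shape. Aluminum fluoride quenches it, possibly by direct reaction, and so mimics a structural change. By different means, each reagent interferes with detection itself.

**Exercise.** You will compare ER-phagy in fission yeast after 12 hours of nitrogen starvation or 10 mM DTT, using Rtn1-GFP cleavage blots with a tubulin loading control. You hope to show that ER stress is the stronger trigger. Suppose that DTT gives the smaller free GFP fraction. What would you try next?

**Solution.** Ask what detection requires, since blocking that would imitate a weak response. Galectin must arrive, fluorescein must shine, and Rtn1-GFP must be cut in the vacuole. DTT can inhibit that cutting, as is known in budding yeast and suspected here. You might therefore abandon a correct hypothesis, and another cleavage reporter would repeat the error.

Because cleavage may understate DTT enough to reverse the ranking, measure capture next. Repeat both treatments and an untreated control in *fsc1Δ*, where autophagosome–vacuole fusion fails. Fix with 1% glutaraldehyde and 4% potassium permanganate, and count autophagosomes containing a membrane ring in electron micrographs of over 50 cells each. If DTT gives more per cell despite less cleavage, suspect impaired degradation and report capture and processing separately.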